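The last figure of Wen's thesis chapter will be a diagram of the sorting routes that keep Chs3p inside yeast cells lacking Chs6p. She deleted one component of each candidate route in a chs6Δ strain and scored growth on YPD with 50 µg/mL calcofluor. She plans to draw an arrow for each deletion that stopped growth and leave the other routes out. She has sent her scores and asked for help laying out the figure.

The diagram could omit real routes, because partial suppressors can grow normally on those plates. Using 100 µg/mL could add false arrows by inhibiting mutants whose chitin is unchanged. Before drawing, Wen should respot on synthetic complete agar containing 50 µg/mL calcofluor and 70 mM potassium phosphate, pH 7.0, which keeps the dye soluble, alongside dye-free plates. Support for this is narrow, so she should verify that it distinguishes chs6Δ apl6Δ from chs6Δ while sparing chs6Δ apl1Δ. Reproducibly inhibited strains then need chitin measurements, and fractionation can test whether Chs3p reaches the surface.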